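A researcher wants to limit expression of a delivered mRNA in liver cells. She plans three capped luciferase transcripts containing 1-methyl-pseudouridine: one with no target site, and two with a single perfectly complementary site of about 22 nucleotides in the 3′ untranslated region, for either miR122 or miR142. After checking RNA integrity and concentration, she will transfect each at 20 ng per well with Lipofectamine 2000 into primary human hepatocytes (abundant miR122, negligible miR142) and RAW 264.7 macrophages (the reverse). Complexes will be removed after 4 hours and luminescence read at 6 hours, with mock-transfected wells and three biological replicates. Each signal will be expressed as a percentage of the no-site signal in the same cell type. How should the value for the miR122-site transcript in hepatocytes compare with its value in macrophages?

Your comparison relies on the no-site transcript cancelling the differences between cell types. Hepatocytes and macrophages differ in uptake, endosomal escape and translation, but these should act almost equally on transcripts with the same chemistry and nearly the same sequence, so normalizing within each cell type is reasonable.

The insert itself does not cancel, and it could conceivably impair translation without any microRNA. However, 22 nucleotides in the 3′ untranslated region leave the cap, start codon and coding sequence untouched, so a severalfold penalty is unlikely. A general penalty would also appear in both cell types. To mimic silencing, it would have to be large and specific to hepatocytes. Your reciprocal design checks this well, since each site-bearing transcript is also tested where its microRNA is missing.

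Timing could limit the contrast, because luciferase made before cleavage remains at six hours. But miR122 is abundant and already loaded into Argonaute, so it can act as soon as transcripts reach the cytosol, and 1-methyl-pseudouridine still permits the required pairing. Early translation should leave some residual signal without hiding the effect.

You should expect the miR122-site value to be much lower in hepatocytes than in macrophages. As a rough estimate, it will be 5 to 30% of the no-site signal in hepatocytes and near 100% in RAW 264.7 cells. The miR142-site transcript should show the reverse pattern, supporting microRNA-specific silencing.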